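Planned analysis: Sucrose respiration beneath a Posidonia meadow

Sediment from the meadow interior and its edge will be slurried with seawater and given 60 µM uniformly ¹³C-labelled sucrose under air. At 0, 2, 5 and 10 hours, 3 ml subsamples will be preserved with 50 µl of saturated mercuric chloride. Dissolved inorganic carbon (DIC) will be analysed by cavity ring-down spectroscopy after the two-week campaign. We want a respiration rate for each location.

The usual first move is to regress every vial against time, but cells surviving this dose could keep converting sucrose to ¹³CO₂ until analysis. We will therefore freeze a mercury-free split at all four times and determine its labelled sucrose.

A vial enters the regression only if its excess label, [DIC] × (observed − natural ¹³C atom fraction), is at most twelve times the labelled sucrose consumed, allowing for combined measurement error. All rejections will be listed. This screen can overlook small failures, as consumed sucrose is only partly respired.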